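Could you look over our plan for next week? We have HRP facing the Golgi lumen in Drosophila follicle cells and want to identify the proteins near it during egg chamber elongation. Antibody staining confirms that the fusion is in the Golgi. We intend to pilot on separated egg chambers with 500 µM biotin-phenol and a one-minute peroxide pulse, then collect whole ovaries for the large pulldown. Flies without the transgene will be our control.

Your signal will arise from radicals that diffuse until they react. In excess, they can mark plasma membrane or matrix micrometres away, while transgene-free flies remain clean.

Replace the single dose with a descending series, such as 50, 30, 10 and 5 µM, at constant timing. Co-stain HRP and biotin across the epithelium, and choose a dose giving reproducible Golgi overlap. Expect roughly 5 µM, although the evidence is slim. Shorter pulses can also help.

Whole ovaries may need more, so titrate and image them separately before the pulldown. Do likewise for any new compartment.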